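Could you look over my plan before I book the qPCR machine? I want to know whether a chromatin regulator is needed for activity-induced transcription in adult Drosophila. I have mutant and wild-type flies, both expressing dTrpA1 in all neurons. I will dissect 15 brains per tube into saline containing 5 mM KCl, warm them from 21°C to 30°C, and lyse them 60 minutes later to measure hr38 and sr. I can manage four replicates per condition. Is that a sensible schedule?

Keep your 60-minute harvest, and time it identically for both genotypes. An hour is too early when dissected brains are depolarized with high KCl, around 85–90 mM. Under that treatment the markers rise slowly, stress genes dominate at first, and you need about 90 minutes. Your 5 mM KCl is just an ordinary saline ingredient, and your stimulus is firing driven by dTrpA1. Dissected brains respond well to that within an hour, so there is no reason to extend the incubation.

I would run it as follows.

1. Keep the flies and the dissection saline at 21°C so that the channel stays closed until you are ready. Alternate between genotypes as you dissect.
2. For each genotype, prepare tubes to warm and matching tubes to hold at 21°C for the same hour. Lyse some freshly dissected brains too, so that you can see what incubation alone does.
3. Give brains lacking dTrpA1 the same two temperature treatments. They separate the effect of warmth from the effect of induced firing.
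4. Stagger the transfers to 30°C, and lyse each tube immediately at its own 60-minute mark.
5. Measure hr38 as the main marker and sr as support. Subtract the Ct of a stable reference gene to obtain ΔCt, then subtract the unwarmed ΔCt from the warmed ΔCt to obtain ΔΔCt. With efficient primers, fold induction is 2^(−ΔΔCt).
6. Check that the wild-type shift clearly exceeds both your replicate scatter and any shift caused by warmth alone. Then test whether ΔΔCt differs between genotypes, treating each tube as one replicate.

If the mutant responds less, check whether its resting expression is already higher, since that also reduces fold induction. With similar baselines and quiet temperature controls, you can read a smaller shift as reduced induction at one hour.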